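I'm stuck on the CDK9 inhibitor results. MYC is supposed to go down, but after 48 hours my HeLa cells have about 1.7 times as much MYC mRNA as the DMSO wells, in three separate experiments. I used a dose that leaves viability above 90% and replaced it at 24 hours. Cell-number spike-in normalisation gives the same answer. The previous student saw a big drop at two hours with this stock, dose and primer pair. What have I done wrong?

Probably nothing. MYC can rebound under sustained, partial CDK9 inhibition, even when you replace the drug. A drop at two hours and a rise at 48 are quite compatible, and three repeats with spike-in agreement make your result convincing.

Much of the cell's CDK9 is held inactive, as P-TEFb, in the 7SK complex. Inhibiting transcription releases that reserve, and BRD4 recruits it to MYC, which can then overshoot its starting level. A dose mild enough to preserve viability may well leave enough kinase activity for this.

The less likely explanation is that the stock has aged or the drug doesn't last between changes. That alone would tend to return MYC to baseline, though, and wouldn't readily explain the rise.

I'd run one time course at your current dose, harvesting at 2, 8, 24 and 48 hours with matched DMSO wells and the same spike-in. Change the medium in the controls too, since fresh serum induces MYC. Collect protein alongside for Pol II Ser2 phosphorylation, total Pol II, CDK9, MCL1 and MYC, as the protein may not follow the mRNA. Judge inhibition by phospho-Ser2 over total Pol II, relative to DMSO, because MCL1 can rebound too.

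An early MYC drop followed by a rise, with Ser2 phosphorylation still reduced, supports compensation. If there is no drop at two hours, try fresh compound and a short dose response. If phosphorylation recovers, add fresh drug and blot two hours later. If it falls again, replace the drug more often or raise the concentration. If not, the cells may have adapted. Rising CDK9 would be a clue, though it may not happen in HeLa.

To test the mechanism, add about 500 nM JQ1 for the last six hours, with a JQ1-only control because it can lower MYC by itself. Losing the overshoot would support BRD4 dependence. Intronic primers on DNase-treated RNA will show whether transcription has risen, and a second selective CDK9 inhibitor will help confirm that the effect is on target.

If you simply need MYC suppressed, harvest at two to six hours. Use the earliest sample with clearly reduced phospho-Ser2 to judge how CDK9 regulates MYC. Keep the 48-hour data either way, and report it as a response to prolonged exposure, since kinase activity may have recovered by then.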